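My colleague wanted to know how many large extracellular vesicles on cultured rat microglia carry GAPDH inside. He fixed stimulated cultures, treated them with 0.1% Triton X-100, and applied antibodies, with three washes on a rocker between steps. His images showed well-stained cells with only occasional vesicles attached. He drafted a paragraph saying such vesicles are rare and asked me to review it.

Repeat the staining on fresh coverslips, replacing the Triton step with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash gently once, skip the rocker, and add no further detergent. The apparent rarity could reflect stripping, because macrophage vesicles can detach at merely 0.01% SDS plus 0.004% Triton. The new counts will still run low, perhaps by half. These conditions come from macrophages and may need adjusting for microglia, so check vesicle numbers by transmitted light before and after, and check signal against no-detergent and isotype controls.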